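When can a total stand for one of its parts? Ecologists sum soil fungi classed as plant pathogens to judge disease pressure on potted grass. The class covers parasites of any plant, however, and an apparent treatment effect can come from a single fungus that probably lives on moss in the pots.

Biochemists count the nicotinamide that the enzyme Sirt4 releases from its cofactor as one peptide processed per molecule. A hydroxymethylglutaryl peptide also triggers release without being processed, inflating the count. Each total contains a contribution that the obvious blank fails to expose.

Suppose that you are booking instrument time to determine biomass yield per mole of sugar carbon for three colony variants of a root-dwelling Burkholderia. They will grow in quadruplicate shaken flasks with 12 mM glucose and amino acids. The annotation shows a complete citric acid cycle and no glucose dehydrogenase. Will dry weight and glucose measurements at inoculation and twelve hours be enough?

The yield's denominator, glucose lost, is also a mixed total. Alongside uptake it may include oxidation to extracellular gluconate, the counterpart of the suspect fungus or the wasted cofactor, which sterile medium won't reveal. Consumption would read high and yield low, however many flasks you ran. An enzyme and peptide pair can be given a calibrated correction, but here the discrepancy changes with time.

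Even without an annotated glucose dehydrogenase, variants can leave roughly 30–90% of their glucose as gluconate for later use, so book enough time for the following.

1. Sample uninoculated medium and each variant through stationary phase, most often around glucose depletion.
2. Quantify glucose, gluconate and any 2-ketogluconate, and call their sum S, in mM.
3. Base yields on 6 × [S(0) − S(t)] mmol/L of sugar carbon, accounting also for amino acids consumed.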